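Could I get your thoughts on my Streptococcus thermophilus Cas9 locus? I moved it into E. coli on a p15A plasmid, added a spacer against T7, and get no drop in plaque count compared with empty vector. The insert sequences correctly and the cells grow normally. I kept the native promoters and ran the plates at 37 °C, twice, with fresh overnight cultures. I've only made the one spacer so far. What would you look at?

I'd suspect the single spacer first. Check that its target has the correct PAM immediately 3′ of the protospacer on the matching strand, and that the PAM isn't included in the spacer. The CRISPR1 and CRISPR3 Cas9s of S. thermophilus need different PAMs, and neither should be assumed to use the S. pyogenes one. Also confirm that your insert includes the tracrRNA and its promoter, which are easily left out.

Even a correct spacer can fail against T7, which replicates fast and degrades host DNA. Look at your plates again, since smaller plaques would suggest partial activity.

The quickest way to separate these is to clone that protospacer and PAM into a compatible plasmid and transform it into your Cas9 and empty-vector strains, alongside a no-target plasmid. A target-specific drop of a hundredfold or more means the locus works. Then make three or four more spacers against T7, favouring essential genes and including one in the early region, such as the RNA polymerase gene. A smaller, reproducible drop that disappears when you mutate the PAM means weak activity, which plaque counts may miss.

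If plasmid targeting is weak or absent and the design is right, check cas9, tracrRNA and crRNA expression, and try an inducible promoter with a single guide RNA. The CRISPR3 locus is known to work in E. coli at 37 °C, so I wouldn't start with temperature. Lambda is a gentler fallback for demonstrating phage protection.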